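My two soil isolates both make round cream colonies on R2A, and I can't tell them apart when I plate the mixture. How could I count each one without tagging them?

I'd look for a natural difference in antibiotic resistance and use it to make selective plates. Soil isolates often differ enough that one small screen finds a way to count each.

1. Spread each pure isolate as a lawn on R2A and add discs such as ampicillin, streptomycin, kanamycin, tetracycline, vancomycin and nalidixic acid. Look for drugs that give one isolate a wide zone and the other none.

2. Make R2A with each promising drug at a few concentrations, such as 5, 20 and 50 µg/mL, adding it once the agar has cooled to about 50 °C. Choose the lowest that completely suppresses the sensitive isolate at the heaviest inoculum you will plate.

3. Check that the resistant isolate gives similar counts with and without the drug. Then test known mixtures at 1:1, 1:100 and 100:1, using cultures as old as your experimental ones, because stressed cells can recover poorly.

4. Plate 100 µL of tenfold dilutions on each selective medium and on plain R2A, counting plates with 30 to 300 colonies. The two selective counts should add up to roughly the total.

If you can select only one isolate, you can estimate the other by subtraction, but that is unreliable when the sensitive one is a small minority. Patching 100 colonies from plain onto selective agar gives a more direct proportion.

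Before pouring antibiotic plates, try leaving pure cultures for an extra week and examining them under a dissecting microscope, since differences in texture and pigment often appear late. R2A with Congo red or skim milk may also distinguish them by dye uptake or halos, letting you count both on one plate. If their resistance profiles match, try growth at 37 °C or with 2 to 5% NaCl.

The fallback is qPCR against a unique single-copy gene in each isolate. It is better for strains that clump badly, although it counts genomes, including those from dead cells.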